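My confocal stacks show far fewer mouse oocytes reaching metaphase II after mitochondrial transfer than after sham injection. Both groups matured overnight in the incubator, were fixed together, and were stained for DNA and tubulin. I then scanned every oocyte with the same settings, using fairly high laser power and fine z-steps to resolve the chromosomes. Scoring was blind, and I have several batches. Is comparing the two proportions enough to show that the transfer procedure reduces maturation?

Compare the proportions as planned, accounting for batch, and give the difference with its confidence interval.

Laser exposure becomes a concern when living oocytes are filmed while they mature. A treatment can then make them more vulnerable to imaging than the shams, so matching the settings is insufficient and both groups need unfilmed counterparts. Yours were fixed before they reached the confocal. Whether each one divided was already settled, and no amount of scanning could have arrested it. Your sham comparison therefore measures the effect of the transfer procedure under your culture conditions.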